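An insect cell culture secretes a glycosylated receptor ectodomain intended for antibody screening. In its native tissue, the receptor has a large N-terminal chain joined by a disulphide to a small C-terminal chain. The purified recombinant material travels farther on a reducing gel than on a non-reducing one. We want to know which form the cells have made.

Let the two portions weigh L and S, including glycans. Unreduced, either form weighs L + S. Complete reduction leaves L if cleaved, but essentially L + S otherwise. Hence the measured difference, Δ = M(unreduced) − M(reduced), is approximately S or zero.

Gel estimates add an unknown mobility error in each lane, so their difference cannot isolate Δ. Mostly uncleaved soluble α2δ-1, for instance, appears to lose about 20 kDa.

Therefore, measure Δ by mass spectrometry and blot for the C-terminus. An unchanged mass, with C-terminal signal in the reduced main band, indicates mainly uncleaved receptor.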